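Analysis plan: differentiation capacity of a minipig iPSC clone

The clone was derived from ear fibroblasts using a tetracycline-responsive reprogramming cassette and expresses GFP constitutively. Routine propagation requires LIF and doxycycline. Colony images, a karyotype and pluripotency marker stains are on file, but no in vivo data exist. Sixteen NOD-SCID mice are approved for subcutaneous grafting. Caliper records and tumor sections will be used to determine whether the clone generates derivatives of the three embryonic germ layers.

Tumor size will determine when induction ends, and collection will follow within a week. A brief induction followed by a month on plain water could give a false negative, because established grafts may remain transgene-dependent. Diameter can halve within a week of withdrawal, which for a sphere removes nearly 90% of the volume.

**Grafting.** Cells will remain in 2 µg/mL doxycycline until collected. Each mouse will receive 1.5 million cells subcutaneously without matrix. Eight mice will drink 2 mg/mL doxycycline from that day, allowing for perhaps half to remain tumor-free. Eight will receive none and will be observed for the same total duration.

**Growth.** Masses may take two to four weeks to appear. Induction will continue until the individual tumor approaches 10 mm, for which about seven weeks are budgeted. Humane endpoints take precedence.

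**Collection.** The animal will then receive plain water, and its tumor will be measured daily. Harvest will occur on day seven, brought forward if the diameter falls to half its value at withdrawal or to 5 mm. We will not wait for regrowth.

**Scoring.** Histology will be paired with βIII-tubulin, smooth muscle actin and SOX17 staining, since morphology can miss a lineage. A tumor will count as positive only if each marker overlaps with GFP, excluding host tissue. Tumor incidence will be reported separately.

**Interpretation.** A positive finding will be described as three-lineage differentiation after transgene-supported growth. It will not be taken to establish complete reprogramming or chimera competence.

**Uncertainty.** Support for this schedule is narrow, and some lines form no tumors even under induction. It is also unknown whether differentiation requires withdrawal at all. We will plot each tumor's diameter over time to check the schedule for this clone. Should more mature tissue be needed, regression curves from a longer withdrawal pilot in additional animals will set the harvest day.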